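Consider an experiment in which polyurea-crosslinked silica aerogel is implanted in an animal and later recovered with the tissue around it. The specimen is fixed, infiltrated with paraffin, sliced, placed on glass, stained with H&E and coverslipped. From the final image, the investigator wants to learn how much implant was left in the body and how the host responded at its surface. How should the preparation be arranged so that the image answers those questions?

The procedure follows from tracing the implant through each stage.

1. Aerogel appears in the image only if it persisted in the animal, survived processing, reached the slide and stayed there. Failure at any stage leaves a similar gap. Therefore, record its presence, size and condition at retrieval, before preparation can alter them.

2. Paraffin processing preserves this material, and it can be sliced at 5 µm. Its hardness makes some slices uneven, so take spares.

3. A fresh slice is held together by wax. Once that dissolves, the aerogel depends largely on its own grip on the slide. On poly-L-lysine, silane and Superfrost, that grip readily fails early in staining while the tissue stays behind. Routine mounting thus tends to produce an implant-shaped hole.

4. The decisive change must therefore be the surface beneath the slice. Use egg albumin-coated glass, which can retain aerogel through H&E and coverslipping. Albumin may glue down a stiff, porous slice that barely touches thinner coatings, although that explanation is untested.

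5. Since the evidence for the coating is slight, verify it on a trial section and on unimplanted aerogel before staining everything. Inspect each before dewaxing and after coverslipping. Material already missing points to cutting or transfer, and material that disappears in between points to adhesion.

6. A departing slice can take adherent cells along, so a hole can both exaggerate degradation and understate inflammation. Recut affected blocks onto albumin. Where you cannot, score the surrounding tissue and list the implant area and disrupted interface as not assessable.

7. Retained aerogel absorbs some stain and may look streaked, patchy or partly out of focus. Give the scorer the unimplanted control and the name of the coating. Finally, because nanometer pores lie below the resolution of light microscopy, report tissue at the surface as contact, without claiming growth into those pores.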